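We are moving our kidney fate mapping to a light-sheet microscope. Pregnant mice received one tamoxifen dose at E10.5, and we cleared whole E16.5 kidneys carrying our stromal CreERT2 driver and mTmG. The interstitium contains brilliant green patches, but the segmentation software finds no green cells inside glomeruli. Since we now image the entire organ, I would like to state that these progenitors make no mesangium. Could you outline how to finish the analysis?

Compare reporters before excluding mesangium. Whole-organ imaging still traces only recombined cells, and after one pulse, Rosa26 reporters can differ over tenfold in recombination, regardless of brightness.

Cross your driver to R26R-EYFP/mTmG mice so that littermates inherit either reporter and share the tamoxifen exposure. Stain both groups with anti-GFP and image them identically. Within each of several litters, compare labeled cells per kidney and the share of labeled cells that are mesangial. Map fates with whichever reporter recombines more. Until then, describe mesangial labeling as undetected, with a contribution still possible.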